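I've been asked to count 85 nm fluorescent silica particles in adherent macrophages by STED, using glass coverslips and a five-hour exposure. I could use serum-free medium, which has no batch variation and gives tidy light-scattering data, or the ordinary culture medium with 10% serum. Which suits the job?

I'll be scoring one per blob, with units that are free to bunch up before I see them. Bunching turns many small objects into a few large ones. Observers surveying fish probably create that effect themselves, by logging several faraway schools as one sighting.

Bunched silica would make my macrophages seem to eat less than they do. Tidy scattering data won't tell me, because on lung epithelial cells, well-dispersed serum-free silica can still form micrometre-sized surface agglomerates. Those saturate the detector and won't segment. For macrophages that's a suspicion, but enough to decide.

I'll use the serum medium, whose proteins probably limit sticking, and dilute freshly to about 50 µg/mL. My dispersion test will be an image of exposed cells, washed twice and fixed. If large clumps show, I'll cut the dose.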